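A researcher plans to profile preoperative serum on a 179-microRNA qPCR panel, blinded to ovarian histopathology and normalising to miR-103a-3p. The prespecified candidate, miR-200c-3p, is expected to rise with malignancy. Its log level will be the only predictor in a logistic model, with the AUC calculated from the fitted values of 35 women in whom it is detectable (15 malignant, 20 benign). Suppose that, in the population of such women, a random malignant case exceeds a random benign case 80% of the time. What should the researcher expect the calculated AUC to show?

The stated 80% probability is, by definition, a population AUC of 0.80. If the study gave a misleading figure despite sound blinding and assay controls, the natural suspect would be the analysis, since the same 35 women are used to fit and evaluate the model.

That reuse matters when fitting can rearrange patients to suit their outcomes. Here there is one prespecified predictor, and the fitted probability is a monotonic function of its level. Any positive slope preserves exactly the same ranking, whatever the coefficients. Because AUC depends only on ranks, the fitted values give the same AUC as the normalised marker itself, which is an unbiased estimate of the population probability. The model's only relevant freedom is to reverse the direction. With a true AUC of 0.80 and these group sizes, a negative slope would be rare, so the resulting optimism is negligible. The other panel members introduce no selection bias because they do not compete to enter the model.

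Restricting the analysis to detectable samples could also mislead if the result were applied to all women with an ovarian mass. However, the 80% is stated for the population of such women, so this restriction defines where the estimate applies without biasing it.

The researcher should expect an AUC of about 0.80, with no appreciable inflation from overfitting. The standard error is roughly 0.08, so most studies of this size would land between about 0.72 and 0.88, and roughly 95% between 0.64 and 0.94. The result should show useful but imperfect discrimination among women with detectable miR-200c-3p, and it could fall on either side of the true value by chance.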